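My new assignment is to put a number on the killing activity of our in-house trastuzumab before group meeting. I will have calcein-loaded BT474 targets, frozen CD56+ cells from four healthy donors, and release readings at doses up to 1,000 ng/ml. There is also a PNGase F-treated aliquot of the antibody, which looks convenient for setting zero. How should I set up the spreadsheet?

That aliquot cannot define zero. Deglycosylated trastuzumab can still make primary CD56+ cells kill these targets at high doses, so subtracting it could shortchange our antibody. My formula will be lysis with antibody minus the same donor's lysis with only effectors and targets.

I will titrate the aliquot alongside the parent, including effector-free wells. Any effector-dependent excess over baseline beyond replicate scatter will show that it is active, without telling me why. I will label it a negative control only at doses where the parent kills and the aliquot stays at baseline in all four donors.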